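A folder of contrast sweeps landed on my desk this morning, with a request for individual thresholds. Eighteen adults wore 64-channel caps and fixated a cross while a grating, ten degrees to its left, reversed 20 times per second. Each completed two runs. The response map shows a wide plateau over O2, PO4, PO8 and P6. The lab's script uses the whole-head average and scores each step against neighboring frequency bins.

Is there a reason to change the reference? The whole-head average can cost sensitivity when the response is concentrated at Oz, because a small cluster there would cancel more shared noise than signal. But this grating was off to the left, and the response is spread across the right posterior scalp. There is no compact midline peak to isolate, and subtracting neighbors within the plateau would remove much of the response. I'll keep the whole-head average, take each person's best electrode over the higher contrasts, and run the script as usual.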